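A control that acts in the same direction as a treatment makes that treatment look weak.

Fly researchers block a neuron's synaptic release with tetanus toxin light chain, then compare its branching with that of neurons carrying an inactivated version. That version can itself shift branching slightly, possibly through residual activity, concealing a subtle effect. Flies carrying only a reporter expose the shift. "Inactivated" describes an intention, which needs testing.

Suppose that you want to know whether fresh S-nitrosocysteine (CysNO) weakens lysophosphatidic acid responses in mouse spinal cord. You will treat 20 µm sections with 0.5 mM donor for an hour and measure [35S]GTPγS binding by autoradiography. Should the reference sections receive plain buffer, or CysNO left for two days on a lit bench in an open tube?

The second option relies on a disabled treatment doing nothing. Whatever it still does gets subtracted from the answer.

| Fly neuron | Spinal cord |
|---|---|
| Active toxin | Fresh CysNO |
| Inactivated toxin | Aged CysNO |
| Reporter only | Plain buffer |

If aged donor lowers the response, real inhibition could vanish or resemble enhancement. Unlike the fly control's shift, this one may be large.

Choose buffer. In rat brain sections, CysNO aged this way nearly abolishes receptor-stimulated binding, probably through decomposition products, while fresh donor acts selectively. Mouse cord needs its own check, so run aged stock as a separate treatment beside untreated and pH-matched vehicle sections. To establish specificity, add 1 mM dithiothreitol during labeling, which should remove the fresh donor's effect, and repeat with fresh S-nitrosoglutathione.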